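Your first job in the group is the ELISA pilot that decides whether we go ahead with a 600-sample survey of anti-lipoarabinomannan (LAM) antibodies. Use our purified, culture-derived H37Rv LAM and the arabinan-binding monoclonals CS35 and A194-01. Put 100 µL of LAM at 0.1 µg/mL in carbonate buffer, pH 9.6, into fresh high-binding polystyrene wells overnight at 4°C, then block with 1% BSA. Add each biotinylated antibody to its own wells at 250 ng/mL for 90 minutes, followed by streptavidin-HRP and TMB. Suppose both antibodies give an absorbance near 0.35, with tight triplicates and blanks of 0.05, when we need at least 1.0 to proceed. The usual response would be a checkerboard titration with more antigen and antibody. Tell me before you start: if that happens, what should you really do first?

With tight triplicates and blanks of 0.05, I would read 0.35 as reproducible binding with too little signal. Since both antibodies give the same value, I would look first at what they share, and ask whether anything would make a titration futile.

Could the antigen lack the epitopes? That would be a concern with urinary or degraded LAM, but yours is purified from cultured H37Rv and should carry the arabinan structures both antibodies recognize. Could it fail to stick? Free polysaccharides often coat polystyrene poorly, but intact LAM has a lipid anchor and ordinarily adsorbs well enough for ELISA. Alkali can remove its acyl chains, although pH 9.6 overnight at 4°C is much milder than the usual deacylation conditions. I see no reason there to change the plate or coating chemistry.

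Biotinylation might have damaged an antibody, but similar damage to both is less likely than a shared limit. The low blanks give me no reason to change the block. Weak streptavidin-HRP or TMB remains possible, though nothing points specifically to either, and checking would take only a few wells.

That leaves the amounts. The coat supplies just 10 ng per well, only some of which will adsorb, and typical coating concentrations are ten or more times higher. The antibody, at about 1.7 nM assuming a 150-kDa IgG, may also be below saturation. We need the net signal to rise from 0.30 to 0.95, a little over threefold, which is plausible from such a lean starting point.

So I would do the usual checkerboard first, crossing LAM at 0, 0.1, 0.3, 1, 3 and 10 µg/mL with each antibody at 0.25, 0.5, 1 and 2 µg/mL, leaving everything else unchanged. Alongside it, I would coat a few wells directly with biotinylated antibody to check the detection reagents. I am fairly confident this will take us past 1.0 with acceptable blanks, most likely through the heavier coat.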